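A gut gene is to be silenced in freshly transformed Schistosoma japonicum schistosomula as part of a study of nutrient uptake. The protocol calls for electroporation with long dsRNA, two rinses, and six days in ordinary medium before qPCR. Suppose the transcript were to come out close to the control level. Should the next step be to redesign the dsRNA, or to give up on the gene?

**Check first:** Look at delivery before blaming the sequence or the gene. In newly transformed S. mansoni, rinsing straight after a pulse leaves gut transcripts barely changed, whereas soaking alone cuts them by more than three quarters. Strong knockdown there needs dsRNA in the medium, which the worms presumably swallow. S. japonicum may behave similarly, but a different species calls for a direct comparison, particularly as findings vary between laboratories even for S. mansoni.

**Test:**

1. Divide the worms among the existing protocol, soaking alone, and a pulse followed by soaking.
2. For the soaks, start with the S. mansoni conditions of 30 µg/ml long dsRNA for six days, with about 400 worms in 1 ml of Basch Medium 169 and 5% serum. Do not exceed 90 µg/ml.
3. Pair each treatment with an irrelevant-dsRNA control.
4. Inspect the worms and run qPCR on day six, using at least two batches.

**Action:** Keep the gene and the current dsRNA for this test. Adopt soaking if it gives enough knockdown and equals or beats the pulsed groups, and otherwise use whichever delivery works best.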